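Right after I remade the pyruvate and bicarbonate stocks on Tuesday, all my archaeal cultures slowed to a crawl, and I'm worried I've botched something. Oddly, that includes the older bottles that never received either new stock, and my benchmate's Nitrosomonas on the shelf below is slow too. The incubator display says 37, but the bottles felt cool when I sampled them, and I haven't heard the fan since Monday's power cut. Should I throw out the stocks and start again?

No, keep the stocks. They cannot have slowed bottles that never received them, or your benchmate's culture. Almost certainly the incubator has been running cool since Monday's power cut, and without the fan its sensor can read 37 while the shelves are much colder.

Put an independent thermometer in a bottle of water beside your cultures and read it after an hour or two. Meanwhile, move the cultures to a verified incubator at their usual temperature, and tell your benchmate. Try a proper restart, and check the fan setting, door switch and overtemperature cutout, since outages can reset or trip controls. If the fan stays silent, label the unit and request a repair. Check each shelf before trusting it again.

A few cool days rarely harm ammonia oxidizers. Measure nitrite now and every day or two, and expect production to pick up within several days to a week. Hold off on extra feeding or splitting until it does, and note the affected dates in any growth data.

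If a culture is still sluggish after a week or two at the right temperature, transfer 10% into fresh, prewarmed medium and keep the original. The stocks only deserve a test if the older bottles recover and those given the new stocks do not. Nothing you describe suggests that you botched anything.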